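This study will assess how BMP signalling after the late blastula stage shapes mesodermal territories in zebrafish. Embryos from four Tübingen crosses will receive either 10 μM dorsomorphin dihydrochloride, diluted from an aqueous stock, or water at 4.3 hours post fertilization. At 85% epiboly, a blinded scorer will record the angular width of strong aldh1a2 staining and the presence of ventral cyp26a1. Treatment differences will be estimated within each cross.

A quick comparison using intact embryos could understate BMP's contribution, because retained chorions reportedly weaken this treatment considerably. Both arms will therefore be dechorionated before dosing, using 0.5 mg/mL pronase at about 3 hours, followed by three washes and culture on thin agarose. Only embryos confirmed chorion-free at dosing will enter the primary analysis, where moderate dorsalization is expected. As support for this precaution is limited to one laboratory's qualitative report, one cross will include additional intact drug and water groups, analysed separately for frequency and severity of dorsalization.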